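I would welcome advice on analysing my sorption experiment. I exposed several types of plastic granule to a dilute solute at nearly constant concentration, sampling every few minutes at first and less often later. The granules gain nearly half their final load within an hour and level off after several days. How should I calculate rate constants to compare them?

Nearly half the load arriving within an hour, when the rest takes days, suggests an early diffusion transient. A single exponential through zero can hide this, exaggerating k up to roughly tenfold and scrambling your comparison.

First exclude (0,0) and fit the load as q = qe − (qe − q0)exp(−kt), leaving intercept q0 and plateau qe free. Use those estimates to fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero, where r0 is the initial rate and τ the transient's relaxation time. Take this k if it is stable across starting guesses and the early misfit disappears.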